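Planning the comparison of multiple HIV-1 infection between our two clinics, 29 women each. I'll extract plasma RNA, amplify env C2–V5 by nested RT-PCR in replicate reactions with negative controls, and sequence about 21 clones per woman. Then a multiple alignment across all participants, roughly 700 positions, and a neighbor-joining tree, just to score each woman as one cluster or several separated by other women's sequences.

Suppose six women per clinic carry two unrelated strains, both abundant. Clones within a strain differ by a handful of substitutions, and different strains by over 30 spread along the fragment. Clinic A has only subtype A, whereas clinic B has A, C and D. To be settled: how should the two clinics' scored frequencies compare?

The detail that stands out is that every dual infection at clinic A involves two strains of one subtype, whereas some at clinic B will involve different subtypes. Those sit much farther apart on a tree, so clinic B could score higher if pairs within a subtype were too similar to resolve.

Here they are easily resolved. Over 30 differences in 700 positions is more than 4% divergence, against under roughly 1% within a strain. Neighbor-joining should give each strain its own tight cluster, and extra distance between subtypes adds nothing to a yes-or-no score once that happens.

A woman could still be missed if her two strains were each other's closest neighbors, with nobody else's sequences between them. But her strains are unrelated, and clinic A alone supplies subtype A sequences from 28 other women, so the chance is roughly a few percent at most per dually infected woman. Clone sampling is also adequate. A strain making up 30% of the amplified population would be absent from 21 independent clones less than 0.1% of the time, and that risk applies equally to both clinics.

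The two clinics should therefore score essentially the same, at about 6 of 29 women each, or 21%. The different subtype mixes should not create an apparent difference in multiple infection, and I can keep the scoring as planned.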